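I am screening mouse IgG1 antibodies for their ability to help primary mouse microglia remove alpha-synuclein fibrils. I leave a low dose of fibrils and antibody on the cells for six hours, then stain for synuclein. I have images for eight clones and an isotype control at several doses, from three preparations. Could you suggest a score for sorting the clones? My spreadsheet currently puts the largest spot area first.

That order could be upside down, since spots contain whatever the cells have swallowed but not digested. With low-dose tau, Fc-competent IgG1 can cut microglial staining by about half, whereas complexes that cannot engage Fcγ receptors accumulate to around twice control. Synuclein may differ, so test the direction first.

1. Repeat bright and dim clones with anti-CD16/CD32, added 1.5 hours ahead and titrated up to about 3 µg/ml. Rebound in a dim clone points to receptor-dependent removal and argues against simple entry blockade.
2. Detect a distant epitope with a non-mouse antibody to limit masking.
3. Titrate chloroquine from one hour ahead, with and without antibody. Recovery supports lysosomal involvement, though it includes basal degradation.
4. Check acidic delivery using pHrodo-labelled antibody, with and without fibrils.
5. Divide each clone's above-background spot area per viable cell by the matched isotype value from that preparation to get R.

If the controls support removal, sort by 1 − R, largest first, across doses and preparations. Call this net lowering, because losing an epitope does not prove that whole fibrils were destroyed.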